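Dear student,

To learn which assemblies of the protein p53 carry DNA, biochemists fix them lightly and separate them on a cold detergent gel. The fixative barely reacts with paired DNA, so the detergent ought to strip it away. Yet detectable DNA stays, whether bonded or trapped nobody knows.

Likewise, alkali separates DNA strands, which should spoil extracts of tuberculosis cultures for a sequencing preparation that needs them paired. Certain alkaline extracts nevertheless sequence well after clean-up, because enough DNA somehow survives or re-forms. In both cases, plausible chemistry predicts a loss far worse than the real one.

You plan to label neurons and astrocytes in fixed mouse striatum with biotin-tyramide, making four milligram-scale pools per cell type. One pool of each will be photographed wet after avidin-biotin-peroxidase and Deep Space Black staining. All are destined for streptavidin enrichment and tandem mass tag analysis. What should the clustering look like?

Two samples get an extra treatment that looks fatal to their readout, but detection needs only one sturdy feature to come through. Your biotin is the DNA of those stories, and the stain their detergent or alkali. Predicting two blocked, nearly empty outliers could lead you to discard good replicates.

Expect two clusters, divided by cell type, with each stained pool among its fellows. This holds after hot lysis, which probably denatures avidin and exposes the biotin. Sonicate the pools separately in buffered 4% SDS with 1% deoxycholate, then give them an hour at 99 °C. Keep all eight, and compare stained-to-unstained log ratios with those between unstained pools. Only if they shift consistently beyond that scatter should you model staining as a covariate or exclude them.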